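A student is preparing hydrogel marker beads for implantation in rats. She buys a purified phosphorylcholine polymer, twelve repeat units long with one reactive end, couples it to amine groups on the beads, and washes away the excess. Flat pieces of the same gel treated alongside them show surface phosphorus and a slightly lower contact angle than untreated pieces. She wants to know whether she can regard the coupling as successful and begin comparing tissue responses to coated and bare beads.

She should accept the coupling and begin the planned comparison.

Question 1. When does a zwitterionic coating risk making fibrosis worse?

The risk arises when chains are grown from a hydrogel with nothing to restrict their length. The layer can become micrometres deep and much rougher than the original gel. It may then wet perfectly and still attract a thicker capsule than bare material, probably because of that roughness.

Question 2. Which detail rules out that problem for these beads?

The chains were already made, at twelve units each, before they touched the gel. Her bath contained no monomer, and a chain with one reactive end can attach only once. The layer is therefore limited to nanometres. Sacrificial initiator, which keeps chains short during growth from a surface, would have nothing to do here.

Question 3. How should she interpret her measurements?

She should read them in the ordinary way. Phosphorus that remains after thorough washing supports attachment, and the small gain in wetting fits a thin hydrophilic layer. Whether the beads resist encapsulation is what her rat experiment will establish.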